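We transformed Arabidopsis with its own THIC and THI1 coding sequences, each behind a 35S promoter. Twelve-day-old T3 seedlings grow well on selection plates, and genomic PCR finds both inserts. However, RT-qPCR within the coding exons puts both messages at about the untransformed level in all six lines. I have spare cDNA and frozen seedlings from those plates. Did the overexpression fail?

Keep the lines, because their transgenes may be active and their free thiamin more than ten times normal. Exon primers also detect the endogenous messages, which appear to fall as the pathway speeds up. A riboswitch represses THIC, and THI1 can drop without one.

Rerun your cDNA with construct-specific primers for both genes, using untransformed seedlings as the negative control. From the frozen tissue, quantify thiamin, thiamin monophosphate and thiamin pyrophosphate individually by LC–MS/MS. Suspect silencing only where transgene RNA is missing and the metabolites match wild type.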